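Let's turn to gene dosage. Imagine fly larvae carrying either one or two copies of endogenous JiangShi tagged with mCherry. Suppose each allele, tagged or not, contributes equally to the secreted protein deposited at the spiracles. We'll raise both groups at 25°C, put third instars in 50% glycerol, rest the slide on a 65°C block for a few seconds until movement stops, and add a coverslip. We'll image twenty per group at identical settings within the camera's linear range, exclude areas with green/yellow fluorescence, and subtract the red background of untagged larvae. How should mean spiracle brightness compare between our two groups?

We start by counting what each allele supplies. Both groups have two JiangShi alleles and should deposit the same total amount of protein. With one tagged copy, half of those molecules carry mCherry, and with two tagged copies, all of them do.

We might pause over the 65°C block, since heat can unfold proteins. However, mCherry has a very stable barrel fold, and a few seconds of warming through a glass slide, ending as soon as movement stops, should cost it little fluorescence. That is also too brief for appreciable relocation of protein already deposited at the spiracles. Even if we lost a small fraction of the signal, both groups have the same tag and receive the same treatment, so that fraction would cancel in the ratio. The heating step will not change our comparison.

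Next we ask whether measured brightness follows the amount of tag. Identical settings within the camera's linear range keep the two proportional. Excluding green/yellow areas removes strongly autofluorescent regions, and subtracting the untagged background removes an offset that would otherwise pull the ratio toward one. Individual larvae will vary, but averaging twenty per group should reveal a difference of this size.

We therefore expect the spiracles of larvae with two tagged copies to be, on average, about twice as bright as those of larvae with one.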